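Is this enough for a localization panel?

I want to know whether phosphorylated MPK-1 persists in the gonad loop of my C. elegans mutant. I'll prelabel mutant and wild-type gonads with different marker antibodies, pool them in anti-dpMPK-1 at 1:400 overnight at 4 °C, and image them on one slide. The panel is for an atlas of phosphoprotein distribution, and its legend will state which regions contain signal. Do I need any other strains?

No, those two strains will do.

Additional genotypes become necessary when someone turns a staining pattern into a prediction about what the pathway accomplishes. Animals lacking rskn-1 show the danger: they have extra dpMPK-1 in the loop, but the deletion counteracts the small oocytes caused by activated Ras. A claim about oocyte growth would therefore call for crosses into activated Ras and weak mpk-1 at both 20 °C and 25 °C.

Your legend will only say where the phosphorylated protein is, and that is what the antibody detects. The statement that rskn-1 mutants retain loop signal is itself perfectly correct, whatever their oocytes do.

Your design also handles the comparison well. Sharing a tube gives both genotypes the same antibody conditions, and the markers let you identify them afterward. Fix the exposure using wild type, and record early pachytene, midpachytene, the loop and proximal oocytes as separate regions. Run the staining as planned, and if mutant loops are consistently brighter than control loops, write that the mutant retains dpMPK-1 there.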